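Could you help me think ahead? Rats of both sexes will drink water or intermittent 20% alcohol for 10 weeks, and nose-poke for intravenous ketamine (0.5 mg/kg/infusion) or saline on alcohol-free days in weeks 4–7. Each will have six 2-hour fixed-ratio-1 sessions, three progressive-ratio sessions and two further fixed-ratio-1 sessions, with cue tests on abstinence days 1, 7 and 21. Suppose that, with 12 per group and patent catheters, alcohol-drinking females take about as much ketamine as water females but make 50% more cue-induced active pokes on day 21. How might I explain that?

If my explanation turned out wrong despite matched intake and patent catheters, what would I have missed? I first wonder whether the progressive-ratio sessions unsettled responding just before abstinence. But both groups get the same three sessions, followed by two fixed-ratio sessions to restore the contingency. A disturbance would have to affect alcohol drinkers selectively, escape notice in those final sessions and persist for three weeks. That seems unlikely.

Next I notice that drinking continues through week 10, so the rats are abstinent only from ketamine. Could hours without alcohol make them restless enough to poke 50% more? General activation should also raise inactive pokes and responding in the alcohol-saline group, so your design can detect it. A withdrawal state that specifically strengthens ketamine cues would be harder to see, but that would still be an effect of alcohol on seeking. I would keep the interval since the last bottle constant across tests.

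My likeliest explanation is that intermittent alcohol strengthens or prolongs cue-driven ketamine seeking in females without changing how much they take. Fixed-ratio-1 intake is largely regulated by drug level, whereas cue tests measure the pull of learned signals, so the two can readily diverge. If the groups match on day 1 and separate by day 21, I would describe enhanced incubation where responding rises, or greater persistence where it merely declines less over repeated tests. A gap present throughout would suggest generally stronger cue reactivity. Altered accumbens glutamate signalling is a plausible mechanism to test next.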